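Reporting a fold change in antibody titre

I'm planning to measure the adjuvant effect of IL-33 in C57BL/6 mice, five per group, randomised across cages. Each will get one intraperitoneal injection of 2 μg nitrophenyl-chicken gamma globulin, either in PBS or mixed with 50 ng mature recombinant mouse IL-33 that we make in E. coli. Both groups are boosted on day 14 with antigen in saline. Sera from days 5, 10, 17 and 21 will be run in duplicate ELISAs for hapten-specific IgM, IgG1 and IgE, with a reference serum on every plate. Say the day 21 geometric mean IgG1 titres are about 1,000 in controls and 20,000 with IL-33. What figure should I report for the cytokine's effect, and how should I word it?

Soluble protein antigen in PBS is weakly immunogenic, so your control group gives the baseline against which added IL-33 is measured. Titres vary multiplicatively, which makes the ratio of geometric means the right effect size. Duplicate wells improve each mouse's measurement, but the sample size remains five per group.

Protein made in E. coli can carry endotoxin, which is itself an adjuvant, so it is reasonable to ask how much could accompany this dose. Well-purified protein at 1 endotoxin unit per μg would deliver 0.05 units in 50 ng, or roughly 5 pg of lipopolysaccharide. A preparation a hundred times dirtier would deliver roughly 0.5 ng. Lipopolysaccharide is usually given to mice as an adjuvant in microgram amounts, over a thousand times more than that. For it to plausibly explain a twentyfold rise, it would have to make up a substantial part of the injected material, which is not expected of an ordinarily purified protein. Other trace bacterial components face the same limit, whereas 50 ng is a credible active dose for a potent cytokine. Contamination is therefore an unlikely explanation.

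Report an approximately 20-fold increase, from 20,000 divided by 1,000. To obtain its uncertainty, average each mouse's duplicates, take log10 titres, and calculate the difference between group means with a Welch 95% confidence interval. The difference will be about 1.3, and back-transforming it and its limits gives the fold change and interval.

Suitable wording would be: "Including 50 ng recombinant IL-33 at priming increased day 21 nitrophenyl-specific IgG1 titres approximately 20-fold over antigen alone, measured seven days after an antigen-only boost (geometric means 20,000 versus 1,000; 95% CI for the ratio, [lower] to [upper]; five mice per group)."

Show the individual mice on a logarithmic axis, and give the other isotypes and days their own ratios.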